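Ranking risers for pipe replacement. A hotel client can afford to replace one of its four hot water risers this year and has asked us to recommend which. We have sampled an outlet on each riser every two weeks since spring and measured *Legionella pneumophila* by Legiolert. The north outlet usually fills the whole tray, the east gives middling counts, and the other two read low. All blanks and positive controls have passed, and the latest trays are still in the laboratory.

The natural first move is to sort the risers by most probable number (MPN) and recommend the north. However, other bacteria can brown or cloud the wells, and one that has settled in an outlet can fill its trays at every visit. The east could meanwhile hold more real *L. pneumophila*. Neither controls nor dilutions identify what grew, so establish that before ranking.

1. Hold every tray, and test a random selection of its large and small positive wells by species-specific PCR, working at BSL-2. This step matters most, because confirmation on one riser does not carry over to another.
2. Set the number of wells by the certainty the decision needs. When all n confirm, the true-positive fraction is at least 0.05^(1/n) with one-sided 95% confidence. Five wells support 55%, and ten support 74%.
3. Report the MPN and the number tested if all confirm. If any fails, test the other positives and recalculate from the confirmed large and small counts, or declare the tray unquantifiable. Never apply a percentage correction, since MPN is nonlinear and a full tray is only a lower bound.
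4. Streak PCR-negative wells on buffered charcoal yeast extract (BCYE) agar and retest the colonies, in case PCR missed the target. Identify recurring interferents by 16S rRNA gene sequencing.
5. Mark past results presumptive wherever the trays are gone, and resample. Take about a liter per outlet so that the surplus can be concentrated for BCYE plates and qPCR.
6. Compare the methods outlet by outlet. Full trays alongside negative plates and occasional qPCR detections point toward interference, although positive qPCR without growth can also mean dead or nonculturable cells.
7. Rank the risers on confirmed results alone, so that the money follows the real contamination. Keep existing controls running, because false positives do not show that a riser is free of *L. pneumophila*.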